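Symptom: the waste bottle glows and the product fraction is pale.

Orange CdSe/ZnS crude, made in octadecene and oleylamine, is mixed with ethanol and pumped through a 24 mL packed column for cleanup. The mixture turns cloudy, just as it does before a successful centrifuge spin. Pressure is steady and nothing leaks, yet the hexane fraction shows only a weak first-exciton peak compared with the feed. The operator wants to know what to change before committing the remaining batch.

The likely cause is the loading solvent. Ethanol precipitates dots, but those agglomerates do not adhere by themselves, and less oil stays on the packing. Retention depends on that oil. Switch to methanol, which leaves the crude as a separate liquid that coats hydrophobic beads with the dots inside.

To correct the run, proceed as follows.

1. Shake a little crude with beads and methanol under ultraviolet light. Look for glowing, coated beads. Loose flocs or floating droplets indicate unsuitable conditions.
2. Fill the column with nonporous, octadecyl-silanized glass beads of about 70–110 μm.
3. Inject a dye pulse. Call the volume that carries out 99.5% of its integrated signal VE.
4. Flush with methanol, then feed 2 mL of crude alongside methanol at no more than 10 mL/min. Keep the last quarter of the bed dark.
5. Pass about 2 VE of methanol.
6. Follow with about 0.5 VE of ethanol while watching the outlet. Ethanol belongs here, after capture, where its greater ability to dissolve oil and ligands is useful.
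7. Switch to hexane and collect the fluorescent fraction.

If dots still appear in the waste during loading, recheck wetting and inject less. If they appear during the ethanol step, cut it shorter.

To verify the fix, divide product absorbance times volume by feed absorbance times volume, using dilution-corrected first-exciton peaks. Expect to recover around four fifths. For mass removal, evaporate the waste solvent, dry the residue overnight at 100 °C, and divide its mass by the crude mass. Also check quantum yield, and measure leftover ligands by gas chromatography.

One cycle cleans about as well as one precipitation and spin. These expectations rest on a single formulation with little replication, so confirm them on a small portion first.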